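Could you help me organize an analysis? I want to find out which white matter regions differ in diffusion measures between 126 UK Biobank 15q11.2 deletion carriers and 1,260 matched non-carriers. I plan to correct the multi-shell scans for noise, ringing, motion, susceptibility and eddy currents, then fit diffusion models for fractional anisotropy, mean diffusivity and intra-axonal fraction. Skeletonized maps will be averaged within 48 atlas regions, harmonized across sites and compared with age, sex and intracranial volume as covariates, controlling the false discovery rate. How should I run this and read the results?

If this ended in a wrong answer despite clean checks, I would look first at the step that turns images into regional averages. Carriers could have slightly different tract or ventricle sizes, allowing misregistration or fluid contamination to resemble altered microstructure. That would require a consistent anatomical difference at the sampled voxels. Skeletonization, matching and intracranial volume adjustment make it an unlikely explanation for broad effects, although thin structures beside ventricles, especially the fornix, remain vulnerable.

I would also consider harmonization absorbing the carrier effect. This matters when carrier status is entangled with site, and should be minor with site-balanced groups and carrier status protected in the model.

I would therefore run the analysis as planned. I would denoise first, remove ringing, then correct susceptibility, motion and eddy currents together, rotating the gradient directions. I would fit anisotropy and mean diffusivity from the b = 1000 shell and intra-axonal fraction from both shells, projecting every map with the same skeleton transformation. After harmonizing with carrier status and covariates retained, I would control the false discovery rate across all 144 tests and report standardized differences with confidence intervals. The standard error will be roughly 0.09 standard deviations, so effects around 0.35–0.4 should usually be detectable, while smaller ones may be missed. I would read surviving regions as deletion-associated diffusion differences, inspecting alignment for any isolated periventricular finding. Higher anisotropy and intra-axonal fraction with lower diffusivity would be consistent with denser axonal packing, without proving that mechanism.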